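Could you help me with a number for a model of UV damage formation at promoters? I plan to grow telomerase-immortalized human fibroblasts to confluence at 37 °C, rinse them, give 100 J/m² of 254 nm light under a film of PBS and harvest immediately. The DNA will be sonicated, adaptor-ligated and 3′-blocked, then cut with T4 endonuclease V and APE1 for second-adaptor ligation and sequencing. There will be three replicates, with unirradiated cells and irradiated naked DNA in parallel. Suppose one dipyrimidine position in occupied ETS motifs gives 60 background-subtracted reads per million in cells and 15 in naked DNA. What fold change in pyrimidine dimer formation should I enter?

Let's start with what we're counting. T4 endonuclease V nicks at a cyclobutane dimer, APE1 leaves a ligatable end, and the read marks that position. We're comparing the same sequence in cells and naked DNA, so local ligation and amplification preferences should largely cancel, leaving 60 divided by 15.

Could repair reshape the map before we extract the DNA? Bound transcription factors can obstruct excision repair, so lesions at ETS sites might persist while others disappear. But to create a fourfold enrichment that way, we would have to lose about three quarters of the dimers elsewhere. Human fibroblasts take many hours to do that, especially after 100 J/m². With an immediate harvest, we'd lose roughly a percent or two at most, which barely moves the ratio.

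Next we should ask whether the two samples receive the same effective dose. Cells absorb and scatter some 254 nm light, and a DNA solution can shield itself, so total yields may differ. Reads per million removes that overall difference and gives us each site's share of the damage. That would distort the site comparison if the hotspot approached saturation, but this dose makes roughly one dimer per few kilobases. Even a strongly enhanced position should be damaged in only a small fraction of molecules. The normalization therefore defines what our number means without undermining it.

So we enter a fold change of 4, meaning that this position forms dimers about four times as readily in cells as in naked DNA, relative to each sample's genome-wide yield. It applies to cyclobutane dimers at that position under 254 nm light, averaged over the occupancy of those motifs. If the model needs absolute lesions per dose, we apply it to the naked-DNA sequence preference and set the overall scale from the dimer yield in cells.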